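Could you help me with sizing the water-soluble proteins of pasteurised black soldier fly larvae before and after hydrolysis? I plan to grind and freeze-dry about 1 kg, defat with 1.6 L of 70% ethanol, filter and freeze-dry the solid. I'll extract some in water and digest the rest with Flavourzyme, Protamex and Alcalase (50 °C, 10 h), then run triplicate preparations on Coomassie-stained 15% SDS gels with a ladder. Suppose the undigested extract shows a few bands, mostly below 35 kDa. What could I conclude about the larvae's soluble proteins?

The obvious reading is that the larvae's water-soluble proteins are few and mostly small, with subunits below 35 kDa.

For that to be true, the preparation would have to leave the original soluble proteins in place and still able to dissolve. The 70% ethanol step is a serious obstacle. It is a poor solvent for triglycerides but an effective protein denaturant, and you are soaking the whole sample in it. Many proteins will aggregate and fail to redissolve in water after drying, while some peptides and alcohol-soluble proteins will leave in the filtrate. Pasteurisation will already have made some heat-sensitive proteins insoluble. Large, multidomain proteins tend to recover poorly from these treatments, so the likely bias is towards just the sparse, small-protein pattern you describe. Triplicates would reproduce that bias, and a 15% gel also resolves large proteins poorly.

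To find out how much is lost, split one batch and compare water extracts of undefatted, hexane-defatted and ethanol-treated powder, including unpasteurised larvae if possible. Measure protein recovery, and run the extracts alongside their SDS-solubilised pellets on a gradient gel. Large bands that move from extract to pellet after ethanol would identify the loss.

As planned, you could conclude only that the proteins still extractable in water after pasteurisation and ethanol treatment run mostly below 35 kDa. That describes your processed material, and cannot be taken as the larvae's own soluble protein profile.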